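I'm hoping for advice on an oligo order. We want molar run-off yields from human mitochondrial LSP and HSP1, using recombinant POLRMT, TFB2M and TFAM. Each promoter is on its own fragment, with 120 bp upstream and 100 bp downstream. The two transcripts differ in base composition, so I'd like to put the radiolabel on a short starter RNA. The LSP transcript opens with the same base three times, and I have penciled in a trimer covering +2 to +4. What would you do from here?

Change the order to the trimer covering +1 to +3, and put your label on its 5′ phosphate. Ending on the first different base seems as though it should anchor the RNA, but that shifted trimer primes poorly and could make LSP look weak. Don't fall back on the dinucleotide, which slips and can pick up the +4 base early to form that same unproductive trimer. The homopolymer trimer extends cleanly to full length.

That ranking is qualitative and comes from LSP, although the recommended trimer also works at HSP1. Longer primers are unvalidated.

1. On LSP, look for no ladder with only the repeated nucleotide and efficient one-base extension with only the +4 nucleotide.
2. Verify run-off length on both fragments with all four cold NTPs, because one added base could be a dead end.
3. Using 100 nM DNA and 1 µM each of POLRMT and TFB2M, find a saturating primer concentration that exceeds product.
4. Titrate TFAM separately for each promoter, since too much inhibits, and sample while accumulation is linear.
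5. Multiply total primer concentration by the run-off fraction of lane counts, including unused primer. This gives the molar yield of primed RNA.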